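What does a negative result rule out?

In fly ovaries, a genetic switch called c587 can drive either a fluorescent marker or gene silencing. Some cells stay dark yet lose the targeted protein, probably because glowing visibly takes more activity than silencing does.

In immunology, protein made in endotoxin-free bacteria can pass a test on the endotoxin receptor and still stimulate immune cells, probably through contaminating lipoproteins that this receptor ignores. Both tests ask for something more particular than the activity of interest.

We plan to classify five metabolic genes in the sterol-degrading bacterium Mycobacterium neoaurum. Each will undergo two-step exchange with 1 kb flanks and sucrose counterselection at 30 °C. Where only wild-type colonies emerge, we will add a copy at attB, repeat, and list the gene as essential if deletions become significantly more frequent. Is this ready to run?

The plan infers inability from absence, although anything that misses a test's other requirements will be absent too.

| Case | Question | Further requirement |
|---|---|---|
| Fly | Is the switch active? | Enough output to glow |
| Protein | Does it stimulate cells? | Acting on one receptor |
| Deletion | Can the mutant grow? | Arising, competing, surviving sucrose |

The list could therefore be too long, whatever the statistics say. In the related M. smegmatis, a deletion that needs a second copy for its isolation can grow well without it. The reason is uncertain, and M. neoaurum needs checking.

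Add a viability test before running the plan. Give each deleted strain an empty attB vector with a fresh marker and, separately, an equal amount carrying the gene. Select for the fresh marker only, confirm that the resident copy has gone, and compare swaps per microgram. List a gene as essential when only its own vector swaps in. Similar yields mean that it is dispensable, and supply the null.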